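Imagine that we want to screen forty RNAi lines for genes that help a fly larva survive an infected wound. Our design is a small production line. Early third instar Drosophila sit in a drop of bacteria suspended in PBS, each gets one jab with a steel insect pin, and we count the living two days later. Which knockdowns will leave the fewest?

Some of those deaths could have nothing to do with immunity, because gut and fat body can burst from larvae jabbed in PBS. The first remedy to try, though it is unproven, is to coat them in the suspension and then move them under mineral oil for the jab.

Ahead of the screen, one person alternates oil and PBS, about 30 larvae apiece, keeping pin, site and handling constant. We score spilled organs and next-day survivors bearing clots. Clearly more intact survivors in oil means we screen in oil. Two good yields mean we stay with PBS, and two poor ones mean we practise depth and handling.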